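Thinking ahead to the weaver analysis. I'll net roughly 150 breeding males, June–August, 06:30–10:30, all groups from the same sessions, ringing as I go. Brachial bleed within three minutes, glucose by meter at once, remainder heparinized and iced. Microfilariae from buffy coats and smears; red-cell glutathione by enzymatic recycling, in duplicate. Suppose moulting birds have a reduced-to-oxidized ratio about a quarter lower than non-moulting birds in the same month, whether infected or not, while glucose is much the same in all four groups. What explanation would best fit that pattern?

Red-cell glutathione is built from cysteine, oxidized while removing peroxides, and reduced again using NADPH. Growing feathers draw heavily on cysteine for keratin, and their production raises metabolic demand. Moult can therefore lower the ratio by restricting synthesis, increasing oxidation, or both, while regulated blood glucose stays steady.

Feeding and activity could shift the ratio before capture. To produce a 25% gap, however, there would need to be both a strong morning trend and a consistent difference in capture times between groups. Shared sessions within a four-hour window make that unlikely, and similar glucose gives no hint of different feeding states.

After bleeding, glutathione remains largely inside the red cells, so little leaves with the plasma or buffy coat, and ice slows its metabolism and export. The vulnerable step is lysis and deproteinization, when haemoglobin can promote oxidation. The recycling assay measures total glutathione and, after thiol masking, the oxidized form, with the reduced form obtained by subtraction. Oxidizing just a few percent can greatly inflate the small denominator, so early masking matters for absolute values. With common handling, though, this would tend to compress a group difference rather than create one specific to moult.

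The best explanation is a real shift in red-cell redox balance associated with feather growth, plausibly through cysteine diversion and increased oxidant production, with no evident contribution from microfilariae or glucose. Lower total glutathione in moulting birds would favour cysteine diversion, whereas an unchanged total with more of the oxidized form would favour increased oxidation.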